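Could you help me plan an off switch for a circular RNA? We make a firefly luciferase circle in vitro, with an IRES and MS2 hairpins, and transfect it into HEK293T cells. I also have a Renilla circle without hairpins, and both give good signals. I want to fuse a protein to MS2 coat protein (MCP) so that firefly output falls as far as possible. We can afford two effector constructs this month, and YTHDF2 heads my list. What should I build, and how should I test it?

The usual approach is to pick a known circle-decay factor and skip deadenylation and decapping proteins because circles have no ends. That throws away very strong repressors, since catalytic function predicts tethered activity poorly. Inactive CNOT7 still represses, whereas the decapping enzyme DCP2 can fail to.

Build MCP fusions of CNOT7 and DCP1A. Expect each to remove about nine tenths of the output or more. YTHDF2 may remove less than half, although that estimate applies to circles backspliced in cells, so the gap is approximate. Do not substitute other subunits of the same complexes.

1. Treat both circles with RNase R and check them by electrophoresis, because digestion only enriches circles.
2. Make the effectors and a neutral Flag-MCP control as capped, tailed mRNAs. Keep your reporters as synthetic RNA, since plasmids would let effectors act on splicing or the linear precursor.
3. Seed 20,000 cells per well of a 96-well plate. The next day, transfect 75 ng of effector, 12.5 ng of firefly circle and 12.5 ng of Renilla circle.
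4. At 48 hours, divide the firefly/Renilla ratio with effector by the ratio with Flag-MCP. Look for roughly 0.1 or less.
5. Confirm that raw Renilla stays steady and that a firefly circle without hairpins escapes repression.
6. Run a time course and a titration to find the onset and the lowest effective dose.
7. Before claiming degradation, measure the circle by junction-spanning RT-qPCR. Unchanged RNA suggests translational repression, though RNA trapped in endosomes can hide decay. CNOT7 D40A tests dependence on catalysis and must never serve as a negative control.

The evidence on synthetic circles is thin, so let step 4 decide for your IRES and hairpin position. These proteins may recruit other repressive machinery, but that is unproven, and you should not count on complete shutoff.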